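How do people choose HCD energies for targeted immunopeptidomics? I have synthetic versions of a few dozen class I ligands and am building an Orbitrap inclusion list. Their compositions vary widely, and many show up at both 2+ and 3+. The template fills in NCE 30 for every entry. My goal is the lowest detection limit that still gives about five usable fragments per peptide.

Peptide ions with more protons than basic side chains often fragment at remarkably low energy, probably because the surplus proton is free to assist backbone cleavage.

So add up Arg, Lys and His for each entry, regardless of position and ignoring the N-terminal amine. If the charge is higher than the total, the ion is overcharged. Keep these ions, as they are often the brightest. For a short, overcharged 3+, guess the mid-teens, roughly half your template value. For ions that are not overcharged, guess 26 to 30. One peptide can therefore need settings about ten units apart, although there is too little evidence to use that as a fixed correction.

It is easy to stop at 22 or so, assuming that anything gentler will give only one or two fragments. Yet five specific fragments can already be strong in the mid-teens. Turning the energy up until the precursor vanishes can break the long ones you need.

To get the actual values, do this:

1. Infuse mixtures whose precursors fall in separate isolation windows.
2. Step each charge state through NCE 4 to 42 by twos, collecting five scans per energy in random order. Do not skip the range below 20.
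3. Ignore precursor-derived signals and fragments under three residues.
4. Average the repeats and sort the fragments at each energy. The winning energy has the highest absolute signal in fifth place.
5. Make sure the curve descends on both sides. Divide the winning signal by the fifth-place signal at 30, and call the improvement clear at 1.5 or above with p below 0.05 in a one-sided Welch's test.
6. Check the dominant charge under LC-MS conditions, then collect reference spectra at the winning energy.

Expect most overcharged ions and a sizable minority of the others to benefit. The starting values apply to an Exploris 480, so measure them on your own model.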